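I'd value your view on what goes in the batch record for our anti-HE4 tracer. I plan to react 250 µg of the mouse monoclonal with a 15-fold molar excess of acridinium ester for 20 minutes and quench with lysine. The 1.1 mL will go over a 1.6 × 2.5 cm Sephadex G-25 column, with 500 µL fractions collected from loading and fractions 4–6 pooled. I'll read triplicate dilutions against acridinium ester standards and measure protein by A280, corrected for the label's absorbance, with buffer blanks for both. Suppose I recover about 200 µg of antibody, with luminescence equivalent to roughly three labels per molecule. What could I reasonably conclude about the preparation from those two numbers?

The ratio depends on the pooled light coming from bound label, so carryover of lysine-quenched ester is the first thing to consider. Your bed is about 5 mL, with a void volume of roughly 1.5 mL. Fractions 4–6 span 1.5–3.0 mL, where the antibody should emerge, while small molecules should come mostly after about 3.5 mL. Roughly 7% of the free label would have to enter the pool to add one apparent label per antibody, which is unlikely with that cut.

Heavily labelled antibodies might seem liable to elute earlier and bias the pool. However, each label adds under 1 kDa to a 150 kDa protein, and G-25 excludes all of these species, so they travel together.

You can reasonably conclude that labelling and desalting worked. Record about 80% antibody recovery and an average of roughly three acridinium labels per IgG, stated as luminescence equivalents against the ester standards. That corresponds to about 20% incorporation of the offered label, which is ordinary for this chemistry. Individual molecules will carry more or fewer labels, and HE4 binding is a separate entry to complete when you run the tracer in the assay.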